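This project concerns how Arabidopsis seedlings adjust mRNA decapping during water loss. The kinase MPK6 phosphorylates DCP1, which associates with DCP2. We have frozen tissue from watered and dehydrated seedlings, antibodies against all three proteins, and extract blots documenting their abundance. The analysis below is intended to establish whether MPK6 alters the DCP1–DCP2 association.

Bait. MPK6 will be precipitated with an antibody that recognizes it regardless of activation. Precipitating DCP1 would mix kinase-bound complexes with all the others, and if only a few percent are bound, even a large shift among them would disappear into blot noise.

Pilot. We will confirm recovery in our extraction buffer and estimate the bound share as the fraction of input DCP1 recovered divided by the fraction of MPK6 recovered. Washing losses make this a low estimate. Preparations will be scaled to milligrams of protein as needed.

Readout. For each eluate we will calculate DCP2/DCP1 and DCP1/MPK6. A treatment effect on the former, with the latter constant, will count as a compositional change. Subunits moving in parallel will count as a change in how much complex binds. Bands must exceed IgG background, and inputs must be steady.

Limits. Applying this design to plants is an extrapolation from limited mammalian work, and very brief binding would defeat it. Spare tissue will go to a DCP1 precipitation, to check whether altered complexes accumulate beyond the kinase-bound pool.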